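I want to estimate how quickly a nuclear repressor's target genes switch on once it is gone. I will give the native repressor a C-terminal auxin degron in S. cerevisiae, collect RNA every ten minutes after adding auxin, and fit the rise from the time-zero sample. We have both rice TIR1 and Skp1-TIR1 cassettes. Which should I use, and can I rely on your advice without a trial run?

You can rely on the trade-off for C-terminally tagged GFP: plain TIR1 removes about 30% without auxin, while the fusion preserves it but depletes it more slowly. Either effect could distort your fit, and the ranking isn't established for native proteins, so your repressor needs a trial. Compare its abundance and target transcripts in untagged, tagged receptor-free, TIR1 and Skp1-TIR1 strains, before and after auxin. Choose plain TIR1 unless its baseline loss is intolerable. In that case, take the fusion, provided it preserves the repressor and clears it quickly enough for your fit.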